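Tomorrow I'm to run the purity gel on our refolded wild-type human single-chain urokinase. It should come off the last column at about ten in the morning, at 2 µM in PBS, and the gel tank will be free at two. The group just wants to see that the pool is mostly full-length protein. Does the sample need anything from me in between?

I know this precursor can activate itself. Left uninhibited for a month at 4 °C, it ends up roughly ten times as active, and even the plasmin-resistant K158E variant edges upward in assays. If I were after intrinsic activity, a trace of two-chain enzyme could swamp the answer. Then I would keep either protein in 10 mM benzamidine, take that out by size exclusion just before the assay, and call the rate a maximum.

But tomorrow's wait is four hours, the protein is fresh, and the question is only whether most of it is intact. Wild type alone at 2 µM shows no visible cleavage even after a night at 37 °C. In the refrigerator, faint cleavage takes about four days to appear. A trace too small to see would not alter my answer about purity, so an inhibitor and an extra column would gain me nothing.

I'll leave the pool in PBS in the refrigerator, load it at two, and read the gel as I normally would.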